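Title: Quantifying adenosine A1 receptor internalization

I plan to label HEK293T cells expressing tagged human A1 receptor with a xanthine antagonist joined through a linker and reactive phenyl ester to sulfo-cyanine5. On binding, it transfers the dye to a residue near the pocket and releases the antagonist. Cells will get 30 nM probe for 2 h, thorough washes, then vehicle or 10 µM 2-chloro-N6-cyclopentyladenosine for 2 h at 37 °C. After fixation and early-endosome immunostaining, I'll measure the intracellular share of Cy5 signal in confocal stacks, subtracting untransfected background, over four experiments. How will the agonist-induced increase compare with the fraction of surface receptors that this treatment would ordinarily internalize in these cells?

If this experiment gave a misleading value despite clean untransfected cells and convincing endosomal staining, the likeliest unseen cause would be that labelled receptors respond differently from unlabelled ones. Only labelled receptors are visible, so neither control would expose that.

One route is obstruction of the pocket by the attached dye. However, the xanthine that occupies the pocket leaves after transfer, and the remaining sulfo-cyanine5 is hydrophilic and tethered near the extracellular entrance, where it should favour the solvent. The agonist has nanomolar to roughly submicromolar affinity in intact cells. Taking a conservative 300 nM, 10 µM gives about 97% occupancy, and even a tenfold loss of affinity leaves about 77%. A large underestimate would require severe obstruction or impaired activation, and nothing in this design points to either.

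A second route is lingering antagonist, whether released xanthine or unreacted probe. This binds reversibly, starts at only 30 nM and is thoroughly washed out before agonist is added at over 300 times that concentration. To matter, it would need to remain bound for a substantial part of the two hours at 37 °C. A short initial delay is more plausible than sustained blockade.

Finally, some labelled receptors will enter the cell constitutively during labelling, reducing the pool available to respond. A1 receptors traffic relatively slowly, and an antagonist does not drive their uptake. If roughly 10% of the label were already inside, internalization of 40% of the surface pool would appear as 36 percentage points, which is a modest difference.

The agonist-induced increase should therefore approximate the net fraction of surface receptors ordinarily internalized by this treatment, with a partial shift of Cy5 into intracellular vesicles. Dividing the increase by the surface share in vehicle-treated cells corrects for the baseline. All intracellular Cy5 should be counted, since some receptors will have moved beyond early endosomes by two hours.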